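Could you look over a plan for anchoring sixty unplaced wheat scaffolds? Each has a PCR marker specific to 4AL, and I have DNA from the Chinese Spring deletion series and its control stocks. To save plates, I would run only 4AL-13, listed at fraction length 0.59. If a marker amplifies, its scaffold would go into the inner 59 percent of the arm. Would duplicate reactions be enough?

Spend the extra wells on other lines. Although it looks like a terminal deletion, 4AL-13 retains sequence from near the tip. Any scaffold from that piece would be anchored far too close to the centromere, in both duplicates.

Run the series together with euploid, arm-specific and nulli-tetrasomic controls, the last lacking 4A. Order the breakpoints from your marker patterns, because the published values misorder several distal ones. Anchor a scaffold proximal to a break only when that line and those broken farther out all amplify. Where 4AL-13 is positive, less deleted lines are negative and reordering cannot reconcile them, bin the scaffold separately using the other lines and compare it with a genetic map.

Why would tip sequence be there at all? The likely explanation is a reattached fragment too small to see by banding, although the attachment is inferred from markers. Your decision doesn't depend on that explanation, since the sequence amplifies wherever it sits. Lay out the plates for the full series.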